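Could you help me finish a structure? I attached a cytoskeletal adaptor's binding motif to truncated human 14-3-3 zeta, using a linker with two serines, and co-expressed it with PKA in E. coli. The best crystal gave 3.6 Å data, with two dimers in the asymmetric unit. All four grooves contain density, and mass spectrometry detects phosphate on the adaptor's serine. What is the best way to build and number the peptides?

These crystals grow from protein whose whole tail was exposed to abundant kinase. A linker serine preceding the motif's arginines may therefore be phosphorylated too, and bind backwards. Detecting the intended phosphate does not prove it is bound.

Start from peptide-free maps. For each groove, follow the chain from the conserved C-terminal tryptophan, including symmetry mates, and count residues. A continuous connection too short for the adaptor's serine favors the linker. Refine feasible assignments identically, running each way. Since this behavior is poorly established, test it by changing both linker serines to glycine.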